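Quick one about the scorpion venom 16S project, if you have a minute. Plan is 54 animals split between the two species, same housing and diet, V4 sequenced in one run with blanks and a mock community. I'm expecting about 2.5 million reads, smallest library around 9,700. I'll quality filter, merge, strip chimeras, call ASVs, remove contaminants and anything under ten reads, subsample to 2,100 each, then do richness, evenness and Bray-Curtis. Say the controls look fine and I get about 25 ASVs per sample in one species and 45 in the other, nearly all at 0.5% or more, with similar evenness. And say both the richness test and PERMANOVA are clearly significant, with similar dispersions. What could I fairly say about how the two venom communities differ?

You could fairly say that, under the same housing and diet, one species' venom samples carry a richer set of bacterial sequences, about 45 ASVs against 25, and that the two communities differ in composition while having similar evenness.

The one thing I wondered about was subsampling to 2,100 reads, since that discards most of your data and could hide rare variants. But an ASV at 0.5% should still get about ten reads at that depth, so the chance of missing it is well under one in a thousand. Nearly all of yours are at least that abundant, and both species are compared at equal depth, so keeping more reads would barely move the result. Every library also clears the threshold, so you lose no animals.

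The single run and satisfactory controls argue against a batch or reagent explanation, and similar dispersions support reading the PERMANOVA as a real shift in composition. Report the richness difference with its confidence interval, the PERMANOVA R², and the ASVs that distinguish the species.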